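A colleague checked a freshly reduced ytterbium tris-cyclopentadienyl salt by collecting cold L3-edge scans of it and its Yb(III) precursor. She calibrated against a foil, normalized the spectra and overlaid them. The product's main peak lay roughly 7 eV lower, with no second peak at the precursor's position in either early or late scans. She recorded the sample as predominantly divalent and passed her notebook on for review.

A separation this large arises when reduction adds an electron to the compact 4f shell, which strongly affects the 2p core and lowers the white line by 7–8 eV. The two oxidation states then give distinct peaks.

Peak position becomes unreliable when the electron enters a diffuse 5d orbital instead, as in the corresponding gadolinium or erbium complexes. Their peaks move by about 1 eV or less, so one must look for the loss of a rising-edge shoulder in the second derivative. This sample contains ytterbium, however, and Yb(II) is 4f¹⁴5d⁰. That difficulty is absent, and the shoulder test would not apply, because Yb(II) keeps its shoulder.

Her ordinary comparison is therefore the right one. She put both spectra on a calibrated energy scale, found the expected shift, and looked for a trivalent peak 7–8 eV above the divalent white line. She also checked that none grew in with exposure. Her conclusion can stand as written, with the overlay as its supporting figure.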